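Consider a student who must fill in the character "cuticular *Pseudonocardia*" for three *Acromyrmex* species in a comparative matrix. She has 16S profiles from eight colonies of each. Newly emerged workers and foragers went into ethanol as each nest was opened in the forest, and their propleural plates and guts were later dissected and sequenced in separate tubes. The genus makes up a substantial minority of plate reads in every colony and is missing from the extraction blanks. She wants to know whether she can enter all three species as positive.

She can. A detection supports this character when it shows that the bacterium lives on the cuticle of wild ants, and her samples show exactly that.

Positive reads become doubtful in two circumstances. Ants kept in a laboratory can gain cuticular Actinobacteria, including *Pseudonocardia*, that their species lacks in nature. Extracts of whole ants can also mislead, because some lineages house a nearly identical *Pseudonocardia* in the gut. Here the workers were preserved at the nest, which left no time for laboratory colonization, and the plates were sequenced by themselves, which establishes where the reads came from.

The ordinary scoring therefore applies. She confirms that the plate signal stands above the blanks and recurs across independent colonies, and then codes each species as present. It does not matter that other bacteria supply most of the reads, since Actinobacteria usually account for less than a quarter of a field profile. She records the locality, tissue and number of colonies beside each entry and proceeds to the comparative analysis.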